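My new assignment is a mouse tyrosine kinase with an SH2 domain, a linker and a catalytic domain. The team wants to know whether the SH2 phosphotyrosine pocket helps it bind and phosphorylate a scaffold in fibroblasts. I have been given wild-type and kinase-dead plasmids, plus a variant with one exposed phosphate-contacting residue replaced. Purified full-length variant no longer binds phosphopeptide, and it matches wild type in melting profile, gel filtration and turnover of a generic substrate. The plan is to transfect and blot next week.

Is there any reason to distrust this mutant? I would worry if I were using an uncharacterized substitution to decide whether a whole domain was necessary. A broken domain can drag down a protein that would work without it, and then I would start by removing only that domain and sparing the linker.

But this full-length variant is stable, is not aggregated and catalyses normally. It has lost just the interaction I was asked about. Removing the SH2 domain would take away its other surfaces as well and answer a broader question, so the substitution is the right tool.

I'll go ahead as planned with wild type, variant, kinase-dead and empty vector. I'll check that expression is similar, measure scaffold binding by co-immunoprecipitation and blot separately for its phosphorylation. If both drop with the variant, I will report that the pocket contributes to recruitment and phosphorylation in these cells. If neither changes, the pocket is not needed at this expression level. Either way, my claim will concern the pocket and this scaffold.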